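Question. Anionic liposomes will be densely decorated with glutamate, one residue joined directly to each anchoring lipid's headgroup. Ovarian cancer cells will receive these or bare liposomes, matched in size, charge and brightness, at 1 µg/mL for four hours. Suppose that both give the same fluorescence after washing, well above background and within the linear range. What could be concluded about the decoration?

Model answer. Unequal labelling cannot be hiding a difference, because the particles are equally bright.

A crowded, tethered ligand raises another possibility, that added binding is offset by the loss of binding that the surface already had. Long chains fixed by one end can stretch into a water-rich brush that holds cells away. This is probably why densely grafted 100-residue poly(L-glutamate) lowers association about tenfold below bare liposomes in one ovarian cancer line, although adsorbing it over a polycation raises association about tenfold.

A brush needs chains, however, and each anchor here carries a single residue. There is no polymer layer to keep the membranes apart.

The comparison with bare particles can therefore be read as usual. Subtract autofluorescence, report the ratio with its uncertainty, and conclude that this decoration gives no detectable gain in association, meaning surface binding plus uptake, in these cells at this dose and time.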